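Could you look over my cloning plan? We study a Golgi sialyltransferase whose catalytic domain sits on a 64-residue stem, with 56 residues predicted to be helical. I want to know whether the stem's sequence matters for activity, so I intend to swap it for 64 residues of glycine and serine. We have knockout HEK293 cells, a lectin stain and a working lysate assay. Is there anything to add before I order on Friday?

Add two more lengths. A helix spans about 1.5 Å per residue and an extended chain about 3.5 Å, so your swap changes geometry along with sequence. Linkers can be too long as well as too short, and yours could fail where one about half its length works.

Order linkers of 4, 34 and 64 residues, with 34 as the leading candidate. It falls within 50–60% of the native count, a starting range that rests on limited evidence.

Express all three beside wild type in your knockout cells. Measure lectin staining and lysate activity divided by enzyme abundance, counting cleaved forms large enough to contain the catalytic domain. Costain for endoplasmic reticulum and Golgi, since a weak construct held in the reticulum may just need another length.

Then draw your conclusion from the best linker. One full rescue shows that the sequence is unnecessary for activity under your conditions, even if both others fail. If none rescues, try lengths around the best before crediting the sequence. Stability and assembly need their own tests.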